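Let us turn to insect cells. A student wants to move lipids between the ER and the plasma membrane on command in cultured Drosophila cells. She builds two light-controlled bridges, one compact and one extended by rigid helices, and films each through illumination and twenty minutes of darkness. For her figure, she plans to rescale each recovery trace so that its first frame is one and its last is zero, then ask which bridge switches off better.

That figure would show both bridges recovering completely, whatever actually happened. Setting the last frame to zero erases the leftover contacts and can make an unfinished decay look fast.

Why should the leftovers differ? In mammalian cells, a longer rigid bridge builds contacts faster, makes them larger, loses them more slowly and leaves a higher plateau. You might expect the compact bridge to cling, because it concentrates the partners, but it is the more reversible one. In fly cells, this order is a prediction she has to check.

She should match expression and illumination, segment contact area in the plasma membrane partner's channel, and watch recovery at a wavelength that leaves the switch off. Then she should take zero from the area before illumination, A₀, and plot (A − A₀)/(A_peak − A₀). Fit that with r + (1 − r)exp(−kt), leaving r free. Now ln2/k tells you how quickly contacts go, and r tells you how much stays. If the extended bridge is still declining at twenty minutes, she needs a longer movie.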